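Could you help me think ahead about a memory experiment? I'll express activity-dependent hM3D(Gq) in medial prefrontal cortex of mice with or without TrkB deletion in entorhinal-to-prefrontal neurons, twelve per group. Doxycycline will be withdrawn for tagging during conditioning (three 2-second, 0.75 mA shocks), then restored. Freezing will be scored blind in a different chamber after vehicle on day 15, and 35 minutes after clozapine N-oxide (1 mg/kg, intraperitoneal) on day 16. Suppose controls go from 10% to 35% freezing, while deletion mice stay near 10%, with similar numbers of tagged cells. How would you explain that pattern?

Your design asks whether driving the prefrontal cells tagged during learning is enough to evoke freezing two weeks later. The 10% vehicle baseline shows that the test chamber evokes little fear by itself, and similar tagged counts argue against the deletion simply preventing cells from being recruited.

I would first consider whether the rise in controls could come from the drug or from testing twice. Clozapine N-oxide is partly converted to clozapine, which can reduce movement. However, it would have to add 25 percentage points of immobility in one genotype only. That is unlikely at 1 mg/kg, and the deletion mice receive the same drug in the same order without changing. A second exposure to a harmless chamber is also unlikely to triple freezing.

Receptor persistence deserves a thought, because new synthesis largely stops when doxycycline returns. The control response indicates that enough remains on day 16, and there is little reason for deletion in upstream neurons to speed its loss from prefrontal cells. Staining for the receptor and c-Fos after the last session would confirm comparable activation.

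Finally, the deletion mice might never have learned, or might be unable to freeze normally. Three 0.75 mA shocks are robust training, so a near-total deficit from such a restricted deletion seems unlikely, although your conditioning records and a recent-memory test would establish when the impairment emerges.

I would explain the pattern as a failure of the prefrontal ensemble to become a functional remote memory trace without TrkB in entorhinal-to-prefrontal neurons. The cells are tagged in normal numbers, but activating them no longer drives fear, most plausibly because their connections were not strengthened during consolidation. Since direct stimulation bypasses the natural cue, this suggests more than a failure of entorhinal input to trigger retrieval, though it doesn't identify which synapses are affected.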